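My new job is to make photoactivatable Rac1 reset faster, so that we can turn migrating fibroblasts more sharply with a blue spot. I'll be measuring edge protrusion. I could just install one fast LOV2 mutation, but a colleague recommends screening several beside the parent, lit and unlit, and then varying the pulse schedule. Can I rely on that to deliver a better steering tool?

Skipping it risks Rac1 that is already active or never responds. In yeast LOV2–Cre, fast and slow mutations often leak, and published recovery rates can overstate the speedup. Labs disagree, though, so I must check in fibroblasts. Screening should expose bad variants, but may yield no winner.

I'll compare unlit and lit protrusion at matched expression, time and temperature, discarding leaky or unresponsive mutants. Then I'll try 10- and 60-second periods at 10–50% light, a workable test for variants that lag under sparse pulses but catch up. Without such a variant, I'll steer with the parent.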